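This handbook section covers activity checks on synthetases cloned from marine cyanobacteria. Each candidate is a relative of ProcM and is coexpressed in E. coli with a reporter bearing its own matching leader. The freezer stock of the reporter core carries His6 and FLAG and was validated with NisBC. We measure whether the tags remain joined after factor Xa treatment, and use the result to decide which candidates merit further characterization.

1. Review the tags and linkers for every new enzyme, looking for dense charge near the ring. They are part of its substrate, so validation with NisBC does not transfer along with the stock core.
2. Give each candidate a His6/HA core as well as the stock one. This is the essential precaution, because acidic FLAG can prevent cyclization by ProcM where the more neutral HA permits it. Evidence is sparse even for ProcM, and its relatives may differ, so compare the tags directly.
3. Capture through His6 and detect the epitope. Divide the digested signal by the mock-digested signal and multiply by 100, which corrects for differences in peptide yield.
4. Run cultures lacking the synthetase, and alanine substitutions at each ring residue, because some signal survives without a thioether.
5. Advance any candidate that exceeds background with either tag. Failure with FLAG alone reflects substrate preference.
6. Before rejecting a candidate that fails with both, test its natural precursor for 18 Da water losses and confirm rings by fragmentation. It may simply reject this reporter.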